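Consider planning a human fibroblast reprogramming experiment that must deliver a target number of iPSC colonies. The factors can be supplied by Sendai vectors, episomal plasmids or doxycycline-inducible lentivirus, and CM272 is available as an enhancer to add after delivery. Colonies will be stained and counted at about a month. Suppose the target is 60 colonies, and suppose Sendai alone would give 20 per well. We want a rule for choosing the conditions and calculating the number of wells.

Most people would start by multiplying the best vector's yield by the enhancer's advertised gain. Twenty colonies times three makes 60, so one well should do, with a couple more for safety. That plan yields no colonies, and following how the count arises shows why.

Each well contains some number of cells, a fraction of which found colonies. Call the resulting untreated yield per well Y. An additive scales it by a factor F, so W wells give:

Expected colonies = W × Y × F.

The shortcut treats F as a property of the drug, but it belongs to the drug and vector together. For CM272 in human fibroblasts, F is about 3 with inducible lentivirus and above 1 with episomal plasmids. For CM272 added after Sendai transduction, F is 0. Rearranging gives W = target ÷ (Y × F), and no number of wells meets the target when F is zero.

The conditions must therefore be fixed before the scale.

1. If Sendai is required, omit CM272, which makes F equal to 1.
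2. If you want the drug and can accept integration, use inducible lentivirus. Give the transduced cells 200 nM CM272 for the 48 hours before doxycycline.
3. If you want the drug without integration, add it after episomal transfection, starting from the lentiviral dose and duration and adjusting.
4. Calculate W using the chosen vector's own Y.

F is not established for Sendai with other G9a or DNMT inhibitors, so a substitute cannot be presumed safe. Before depending on one, split a small batch between inhibitor and vehicle, with the same vector and your planned dose and timing. Count alkaline phosphatase-positive colonies near day 30. If they appear with vehicle but are scarce or absent with inhibitor, that pairing fails.

In our example, 60 ÷ 20 gives three wells for the expected yield. Plate on that basis, using Sendai without CM272.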